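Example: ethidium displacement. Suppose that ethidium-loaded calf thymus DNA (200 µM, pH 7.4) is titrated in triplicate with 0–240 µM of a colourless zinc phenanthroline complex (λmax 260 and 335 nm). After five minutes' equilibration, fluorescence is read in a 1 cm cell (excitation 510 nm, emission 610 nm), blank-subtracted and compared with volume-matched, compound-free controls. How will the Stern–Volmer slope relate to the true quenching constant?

Your number starts as 510 nm light entering the cell, so the first question is whether the added complex intercepts it before it reaches the ethidium, or intercepts the 610 nm emission on its way out. Either loss would grow with concentration and steepen the slope. A 10% loss would need the two absorbances to sum to about 0.09, which at 240 µM in a 1 cm cell means a combined extinction coefficient of roughly 400 per molar per centimetre. Your complex is colourless, its nearest band lies 175 nm below the excitation, and zinc(II) has no d–d transitions to supply weak visible absorption. The loss should be negligible. Ethidium's own absorption is present in the controls too and largely cancels.

Next comes the ethidium itself. Dye pushed off the DNA stays in solution, where it fluoresces much more weakly, though not at zero. That remainder is small compared with the starting signal and would flatten the plot appreciably only once most of the dye had been displaced. Five minutes is ample for ordinary reversible exchange, and your volume-matched controls account for dilution.

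Finally, the added complex divides between DNA and solution, while your horizontal axis records the total. That is the usual convention for this assay's Stern–Volmer constant. It makes the value specific to your DNA and ethidium concentrations, and would need a competition model if you wanted an intrinsic binding affinity, but it creates no false loss of fluorescence.

You can take the slope of F₀/F against concentration, over its linear range, as a good estimate of the quenching constant under these conditions. It should not be appreciably inflated by an inner filter effect, and no correction for one is needed. Report it with the DNA, ethidium and buffer concentrations.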